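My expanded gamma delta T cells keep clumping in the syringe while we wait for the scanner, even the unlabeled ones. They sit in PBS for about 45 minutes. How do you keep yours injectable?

Keep them out of the syringe until the scanner is ready. Activated T cells are sticky, and 45 minutes settling in plain PBS encourages both aggregation and cell death.

I'd hold them in a polypropylene tube in calcium- and magnesium-free PBS or Plasma-Lyte with 0.5 to 1% human serum albumin, at about 5 to 10 million per mL. Keep the tube cool, around 4 to 8 °C, to slow adhesion, and flick it every ten minutes. Just before dosing, concentrate if needed, let them reach room temperature, pipette gently and draw up. Inject within five minutes, rolling the syringe first.

If clumps persist, see how they respond to pipetting. Clusters that break up easily suggest adhesion, so add 1 to 2 mM EDTA during the hold and wash it out before injection. Stringy clumps suggest DNA from dead cells. For those, use DNase I at about 100 µg/mL for 15 minutes in magnesium-containing medium without EDTA, then wash.

Pass the final suspension through a 40 µm strainer before counting cells and measuring activity, and never inject visible clumps, since they can embolize in the lungs. If delays regularly exceed an hour, leave the cells in culture medium and do the final wash when the previous scan is finishing.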